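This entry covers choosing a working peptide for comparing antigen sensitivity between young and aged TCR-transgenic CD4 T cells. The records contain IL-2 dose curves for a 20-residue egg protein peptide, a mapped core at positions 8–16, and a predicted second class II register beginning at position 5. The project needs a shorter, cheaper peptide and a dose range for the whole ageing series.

A hasty trim to position 6 could make both age groups look severalfold less sensitive and misplace the dose range.

1. Start at position 4, four residues before the core, because this outer flank can support potency.
2. Keep it native, since glycines compensate only partly.
3. Leave the second register's anchor, because removing it can cost more than the competition does.
4. Titrate against the parent repeatedly, confirming EC50 and maximum, because this default rests mainly on one epitope.
5. Centre the dose range on the confirmed EC50, where sensitivity differences show clearly.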